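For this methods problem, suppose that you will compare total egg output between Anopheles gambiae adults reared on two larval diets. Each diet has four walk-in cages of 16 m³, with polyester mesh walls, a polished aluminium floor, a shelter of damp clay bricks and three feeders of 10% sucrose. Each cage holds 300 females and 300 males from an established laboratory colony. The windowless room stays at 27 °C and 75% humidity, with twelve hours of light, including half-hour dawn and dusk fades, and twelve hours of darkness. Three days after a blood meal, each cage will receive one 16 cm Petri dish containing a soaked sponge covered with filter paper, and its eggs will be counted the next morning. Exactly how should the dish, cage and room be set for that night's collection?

The obvious arrangement is to put the dish on the floor and leave the room on its normal cycle. That measures total output only if females lay in the dish rather than elsewhere.

Temperature and humidity are suitable, day three allows eggs to mature, and a soaked sponge should stay wet overnight. An established colony should accept wet filter paper. Laying is concentrated around dusk and early night, which argues for preserving the fades and darkness.

The feeders offer little wet surface and are needed to sustain the females. The damp bricks are more plausible competitors, because this species lays on moist substrates as well as open water.

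The floor is harder still to dismiss. Gravid females find water partly by sight, and polished aluminium in fading light could resemble a pool far larger than the dish. Moisture cues favour the dish, but may not prevail across a walk-in cage. Eggs dropped on metal would dry out uncounted. Identical floors would not necessarily cancel this loss, since larval diet could alter flight or site choice, making a behavioural difference look like a difference in fecundity.

Before dusk, therefore, cover every floor completely with dry, matte, pale paper, taped flat. Place the dish at its centre on a matte black card for contrast, away from the shelter, with the filter paper glistening wet. Swap the damp bricks for dry ones for that night, gently dislodging resting adults. Leave the feeders in place and retain 27 °C, 75% humidity, both fades and the full dark period, with no added lamp. After dawn, collect the dishes and inspect the floor paper, recording stray eggs separately.

Most eggs should then be on the dish, with fairly high confidence. Laying on bare aluminium remains an inferred risk, but it is cheap to prevent.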